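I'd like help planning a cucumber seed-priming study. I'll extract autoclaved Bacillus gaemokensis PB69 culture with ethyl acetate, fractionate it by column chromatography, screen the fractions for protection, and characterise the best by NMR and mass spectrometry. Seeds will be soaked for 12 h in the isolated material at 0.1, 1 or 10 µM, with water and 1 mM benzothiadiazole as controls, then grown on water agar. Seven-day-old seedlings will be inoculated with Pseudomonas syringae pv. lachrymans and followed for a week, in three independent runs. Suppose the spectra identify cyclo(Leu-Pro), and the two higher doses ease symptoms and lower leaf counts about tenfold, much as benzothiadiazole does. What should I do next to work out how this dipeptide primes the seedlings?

Start with what the seed experiences. It imbibes perhaps 20 µL, so even at 10 µM it receives roughly 0.2 nmol, or 40 ng, of dipeptide. A week of growth dilutes that before the pathogen arrives. Cyclo(Leu-Pro) is stable and some may persist, but could it inhibit the bacteria directly? Even complete retention would give only around 1 µM in the seedling, far below the concentrations at which such dipeptides are usually antibacterial. A plant response is much more likely, and a growth curve with the compound would check this cheaply.

The seed also meets anything that co-purified. An impurity at 1% would have to work at about 10 nM, which is possible but less likely than activity of the main component. Synthetic material settles this and lets you compare stereoisomers, which routine spectra may not fully assign. The dipeptide can also form in heated medium, so check autoclaved sterile broth before calling it a bacterial product, although its origin does not affect how it acts.

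The main question is what state the seedling is in on day seven. It may have kept its defences running since the soak, or it may be resting but ready to respond faster. Symptoms and counts cannot distinguish these.

I would therefore confirm protection with synthetic compound at 1 and 10 µM, then cross water, dipeptide and benzothiadiazole soaks with mock or pathogen inoculation. Sample just before challenge and at about 6, 12, 24 and 48 hours for PR1, PR2, PAL, LOX and an ethylene marker, together with salicylate and jasmonate. An unchanged baseline followed by a faster or stronger response indicates priming, whereas elevation in mock plants indicates direct induction. Then inhibit whichever pathway responds and ask whether protection disappears. Matching benzothiadiazole's protection does not by itself imply salicylate signalling.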